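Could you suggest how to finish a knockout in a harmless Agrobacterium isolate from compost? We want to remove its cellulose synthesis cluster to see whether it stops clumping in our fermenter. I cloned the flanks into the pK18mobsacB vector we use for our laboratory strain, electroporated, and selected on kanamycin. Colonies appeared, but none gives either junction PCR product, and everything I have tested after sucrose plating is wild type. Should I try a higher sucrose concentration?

Sucrose can only help after the vector has integrated, and your PCRs suggest it never did. Some Agrobacterium strains yield no crossovers with suicide vectors. Your colonies may be naturally kanamycin resistant, so plate untransformed cells before choosing markers.

Then give recombination more time by using a donor that replicates.

1. Take a pVS1 backbone without T-DNA borders, carrying sacB, eforRed and its own resistance gene.
2. Insert your flanks, about 1 kb each. Between them, put spectinomycin resistance and sfGFP, bracketed together by directly repeated FRT sites.
3. Electroporate and select on 100 µg/mL spectinomycin for three days at 28°C. Growth at this stage does not demonstrate integration.
4. Grow about eight colonies separately overnight in antibiotic-free broth so the plasmid can be lost.
5. Spread on M9 with spectinomycin and 10% sucrose. Restreak green colonies lacking red, since red means the backbone remains.
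6. Verify replacement with primers beyond both flanks. Excise the cassette with an unstable Flp plasmid, cure that plasmid, and sequence.

One FRT scar remains. Experience with this design is limited, so check a first batch by PCR before scaling up.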